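Find methane producers in DNA from deep rock, after filtering out known contaminants, and you may hastily declare them residents. But contaminant lists mostly describe bacteria, and these organisms are archaea. They can come from the laboratory and sail through. A screen built around one group can miss another, while its output gives you no hint of the omission.

Now let's visit a plant laboratory.

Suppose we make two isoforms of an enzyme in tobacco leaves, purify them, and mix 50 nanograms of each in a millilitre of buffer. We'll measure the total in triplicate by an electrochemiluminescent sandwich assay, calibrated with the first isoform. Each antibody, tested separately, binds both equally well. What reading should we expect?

You want to say a hundred nanograms per millilitre. But our calibration knows only the first isoform, much as that list knows bacteria, and some of the second could go unreported. The resemblance is one of logic, and it can't give us a number.

Here is what's known from sandwich ELISA. A variant can read about fourfold off against its relative, although each antibody binds both similarly. Possibly the first antibody's grip alters the distant site that the second needs. If our second isoform responded at a quarter strength, we'd read about sixty and think we had lost protein. If it responded more strongly than the first, we'd read high. On this instrument, either is only a suspicion.

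Diluting the mixture won't settle it, because a constant bias dilutes perfectly. Quantify each pure isoform by A280, run the two series side by side, and compare responses. If they differ, give each its own standard, and measure mixtures with isoform-specific assays.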